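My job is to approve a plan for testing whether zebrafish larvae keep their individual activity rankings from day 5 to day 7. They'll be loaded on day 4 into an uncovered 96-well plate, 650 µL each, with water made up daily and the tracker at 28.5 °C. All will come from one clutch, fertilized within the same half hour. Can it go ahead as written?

Age differences could pass for individuality, but these fish are too closely matched for that to worry me.

I'm less happy about many little reservoirs drying between refills. Each concentrates and is then suddenly diluted, and those at a plate's edge usually dry fastest. So each larva gets its own daily salt swing. Such swings are the suspected reason for the weaker behavior reported in refilled plates. Fading activity could blur real rankings, while consistent differences between wells might create false ones.

I'll approve it with the plate sealed. Oxygen sounds like an obstacle, but larvae show no evident harm over this period. We'll fill to the rim, dry the rims, press optical qPCR film around every well, and set thresholds through it. There will be no refills. A bubble could distort one fish's tracking every day, so we'll load spares and exclude all wells with bubbles or leaks before ranking anyone.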